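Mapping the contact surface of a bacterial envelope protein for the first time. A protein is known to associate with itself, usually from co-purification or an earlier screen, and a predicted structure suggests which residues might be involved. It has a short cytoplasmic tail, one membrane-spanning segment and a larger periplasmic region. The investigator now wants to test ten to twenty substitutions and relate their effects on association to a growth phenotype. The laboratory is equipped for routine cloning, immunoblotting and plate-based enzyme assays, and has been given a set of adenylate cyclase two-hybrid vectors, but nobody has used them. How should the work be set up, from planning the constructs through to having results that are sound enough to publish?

Use the two-hybrid vectors to measure association, and test the same substitutions separately by complementation. Establish both assays with wild type before making any mutants.

Both cyclase fragments must be cytoplasmic, so for an N-terminal tail, clone the full-length gene into pKT25 and pUT18C. Also clone the whole periplasmic region alone, starting at the helix's periplasmic edge with no signal peptide, so it stays in the cytoplasm. Full-length fusions can hide real interface defects, possibly through membrane crowding or bridging by host proteins. The isolated domain is unsuitable if folding needs periplasmic disulfides or cofactors.

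Build the plasmids in a lacIq cloning strain with glucose to limit expression. Cotransform the cya-deficient reporter BTH101, and spot several colonies on LB with ampicillin, kanamycin, 0.5 mM IPTG and 40 µg/ml X-gal for 24 to 48 hours at 30 °C. Include the zipper pair, each fusion with empty vector, and an unrelated membrane protein. Look for wild-type activity at least fivefold above background in liquid assays.

If the wild-type domain is strongly positive, make it your main screening construct, with full-length fusions for comparison and for testing membrane partners. An unchanged full-length signal does not overrule a defect in the domain. If the domain is negative, test a periplasmic deletion and a transmembrane swap to learn whether the helix drives association. Choose conserved residues in the predicted interface, avoiding the folded core, plus two or three on the opposite face as controls. Alanine is the usual start, but charge substitutions often give clearer effects. Put each change in both plasmids and sequence the inserts.

Measure beta-galactosidase in 96-well plates, using three or four colonies on each of three days, with induction low enough to avoid saturation. Report activity relative to wild type and show each day's mean. Immunoblot the fusions to exclude degradation.

For growth, express untagged full-length variants at near-native levels in a deletion strain, or a depletion strain if the gene is essential. Compare tenfold spot dilutions with wild-type and empty-vector controls, and check protein levels here too. Stable variants that lose both association and function, cluster on one face and still bind another partner make the strongest case.

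For publication, confirm the key variants in the full-length protein by disulfide crosslinking or co-purification of differently tagged copies, because two-hybrid signals are indirect and the isolated domain is outside its normal compartment. These methods are also the fallback if wild type gives no signal. Allow three to four months.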